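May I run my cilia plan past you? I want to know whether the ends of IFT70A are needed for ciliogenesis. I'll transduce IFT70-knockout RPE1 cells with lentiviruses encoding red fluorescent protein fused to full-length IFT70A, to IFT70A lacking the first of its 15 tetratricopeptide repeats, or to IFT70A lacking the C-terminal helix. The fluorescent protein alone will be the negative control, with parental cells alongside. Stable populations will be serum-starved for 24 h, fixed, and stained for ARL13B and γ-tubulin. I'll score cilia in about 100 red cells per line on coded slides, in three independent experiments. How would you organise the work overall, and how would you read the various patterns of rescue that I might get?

Let me start with what anchors the comparison. Parental cells tell you how well starvation worked, the fluorescent protein alone gives the knockout background, and full-length IFT70A shows how much rescue is achievable. Could a truncation fail simply because too little is made? Scoring red cells largely covers that, provided brightness is comparable, and a routine blot for the tag will confirm that the fusions are intact.

I'd sequence the constructs, transduce in parallel, and then plate, starve and stain all five lines together at matched density. Fix the red threshold and your definition of a cilium, an ARL13B-positive projection from a γ-tubulin spot, before decoding. Record length as well as percentage ciliated, and treat the three experiments as your replicates. A hundred cells each will resolve large differences, though not subtle ones.

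If full-length protein fails to rescue, the truncations can't be interpreted. If it rescues, a truncation that matches it has lost a region dispensable for ciliogenesis at this expression level, while one that stays at background has lost a required region. Fewer or shorter cilia mean that the region contributes without being essential. Whether it acts through folding or through binding partners such as IFT52 and IFT88 is a follow-up question.

So go ahead as planned. If both truncations fail, both ends are needed; if one fails, that end is needed; and if both rescue, neither deleted segment is individually required.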